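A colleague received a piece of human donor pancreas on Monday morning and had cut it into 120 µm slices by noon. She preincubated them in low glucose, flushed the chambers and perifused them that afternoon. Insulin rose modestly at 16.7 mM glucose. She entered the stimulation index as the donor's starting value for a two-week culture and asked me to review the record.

Most people would also test immediately, since fresh tissue seems closest to the donor. However, cutting temporarily blunts glucose-stimulated insulin secretion, and a few hours of washing do not appear to restore it. Her value is probably too low, which would flatter the cultured slices. She should take her baseline from sister slices rested for about 24 hours in well-oxygenated culture on gas-permeable dishes. The evidence for this timing is limited, so she should keep Monday's trace and compare it with the rested run to see how much the response recovers.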